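A membrane modeller would naturally assume that two simulations with matching calcium depth profiles bind calcium equally. Yet ions attached to lipids and ions still wrapped in water can occupy the same layer, so binding may differ greatly. Any measure of mere presence can conceal who is actually attached.

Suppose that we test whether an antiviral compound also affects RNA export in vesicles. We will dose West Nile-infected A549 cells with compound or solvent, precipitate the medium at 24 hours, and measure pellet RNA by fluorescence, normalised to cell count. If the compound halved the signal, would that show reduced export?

This assay pools everything in one fraction, so a change in a bystander reads as a change in the target. Pellet RNA, like ions at one depth, comprises two populations, here in vesicles and in virions. Export will be overstated, and fewer virions could explain the drop with vesicles unchanged.

A dye can't distinguish carriers as a simulation can. Instead, exploit the virions' greater sensitivity to heat, treating both arms identically.

1. Add RNase A to clarified medium at 1 U/mL, with no detergent.
2. Heat at 56°C for an hour. Without the enzyme, infectivity disappears but some viral RNA remains.
3. Spin at 3,000 × g for 15 minutes, then precipitate the supernatant.
4. Verify clearance by RT-PCR and plaque assay, keeping normal containment meanwhile.
5. Check vesicle survival, since partial cargo loss is possible, and repeat the comparison.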